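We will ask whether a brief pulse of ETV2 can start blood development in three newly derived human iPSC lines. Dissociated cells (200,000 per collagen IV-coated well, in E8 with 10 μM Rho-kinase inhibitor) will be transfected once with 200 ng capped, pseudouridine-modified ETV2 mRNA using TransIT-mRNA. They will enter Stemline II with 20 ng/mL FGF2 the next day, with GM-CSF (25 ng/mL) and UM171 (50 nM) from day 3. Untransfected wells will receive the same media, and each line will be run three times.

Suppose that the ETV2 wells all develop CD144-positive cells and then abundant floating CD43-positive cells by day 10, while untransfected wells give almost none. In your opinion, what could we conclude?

Let's draw the sequence: one dose of mRNA, then CD144-positive cells, then floating CD43-positive cells. ETV2 is a transcription factor that switches on endothelial and early blood genes, and the mRNA and its protein should fade within a few days. That order of events is what we would expect if a short pulse launched a programme that then sustained itself.

Could the medium be doing the work? Newly derived lines can differentiate spontaneously, and FGF2, GM-CSF and UM171 can support or expand the resulting cells. But our untransfected wells get all of these and yield almost nothing. The medium may well be necessary, but it doesn't explain the difference.

What about transfection itself? Our control lacks both the reagent and foreign RNA, so stress or innate immune signalling also differs between wells. To mislead us, though, those effects would have to drive pluripotent cells efficiently into endothelium and then blood in all three lines, without the usual added mesoderm inducers. Pseudouridine dampens RNA sensing, and transfection stress is far more likely to cause some death or scattered differentiation. An irrelevant mRNA would be a tidy control, but it is very unlikely to change our reading.

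Could the floating cells just be dying cells that bind antibody? Some could, but abundant CD43-positive cells emerging long after transfection, following an endothelial stage, fit blood production much better. Ordinary viability gating handles this.

So we can conclude that a single pulse of ETV2 mRNA is sufficient, under these culture conditions, to start blood development in all three lines. The cells most likely pass through a haemogenic endothelial stage, although proving that descent would take sorting or tracking the CD144-positive cells. We would call the products early haematopoietic cells, with colony assays needed to define their lineage potential and transplantation needed for any stem cell claim.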